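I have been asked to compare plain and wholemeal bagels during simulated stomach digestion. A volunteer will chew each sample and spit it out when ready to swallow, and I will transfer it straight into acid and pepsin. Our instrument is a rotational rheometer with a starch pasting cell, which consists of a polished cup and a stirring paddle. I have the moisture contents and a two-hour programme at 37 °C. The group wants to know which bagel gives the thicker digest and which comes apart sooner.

What will actually break the sample up? Chewed bagel is a sticky lump in thin liquid, and a polished wall gives it nothing to catch on. The paddle could carry it around intact, so the torque would say little about the digest. A smaller rotor would probably make that worse.

I will therefore keep the full-size paddle and fix three thin plastic baffles vertically to the wall, 120° apart. In a Rapid Visco Analyser, strips of 1 × 1 × 50 mm leave about 1 mm of clearance. I will measure my cell and size the strips to leave the same gap, then check for free rotation and adhesion in warm acid.

Those dimensions are unproven in this cell, so I need a pilot at 120 rpm, in which I look for a riding lump and wet-sieve the neutralised digest.

I will log every second without smoothing. The final baseline gives my viscosity ranking, which is only comparative because the geometry has changed. Brief spikes probably mean fragments are catching at the baffles, so the bagel whose spikes stop first probably disintegrates sooner.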